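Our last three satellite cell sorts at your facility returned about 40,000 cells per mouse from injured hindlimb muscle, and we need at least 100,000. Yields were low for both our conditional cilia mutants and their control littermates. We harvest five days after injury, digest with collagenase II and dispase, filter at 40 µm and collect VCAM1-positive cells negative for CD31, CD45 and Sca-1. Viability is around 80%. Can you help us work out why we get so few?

The likeliest cause is incomplete release of cells during digestion, since day 5 muscle should be rich in myogenic cells and both genotypes are affected. These are the steps to check, in order:

- Tissue left on the strainer points to underdigestion. Mince finely, shake in collagenase II at 700 to 800 U/ml for 60 to 90 minutes at 37°C, then give 30 minutes with collagenase and dispase. Pass ten times through a 20-gauge needle.
- Gates set on uninjured muscle can exclude the larger activated cells. Widen the scatter and singlet gates, and set VCAM1 using an injured fluorescence-minus-one control. If staining is dim, retitrate the antibody.
- Washing and filtering can lose cells. Dilute the digest well, spin at 500 g for 10 minutes and rinse the strainer.
- Sort recovery may be poor. Use a 100 µm nozzle, lower the event rate and collect into serum-coated tubes containing medium.

Start by reviewing the three existing files and sort reports with us. Few target events despite generous gates suggest preparation losses, whereas plenty of events but few recovered cells implicate sorting or collection.

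If you injure only the tibialis anterior, starting material may be limiting. Include the gastrocnemius if your protocol allows, or pool three mice of the same genotype as one replicate.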